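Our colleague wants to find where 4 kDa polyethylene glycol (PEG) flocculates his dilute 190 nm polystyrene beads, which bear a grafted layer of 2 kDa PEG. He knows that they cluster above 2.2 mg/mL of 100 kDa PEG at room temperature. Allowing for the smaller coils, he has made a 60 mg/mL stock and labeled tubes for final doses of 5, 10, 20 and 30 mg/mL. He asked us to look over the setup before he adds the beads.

The free chains are barely longer than the grafted ones, and may penetrate that layer instead of pushing beads together effectively. Whatever the mechanism, expect to need roughly 40–50 times the long-chain mass concentration, here about 90–110 mg/mL. Even his strongest tube will probably remain dispersed. He should remake the stock at 300 mg/mL, test a blank and 40, 60, 80, 100, 125 and 150 mg/mL, and look for promptly forming sediment. Support for the multiplier is limited, so he should go higher if nothing separates.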